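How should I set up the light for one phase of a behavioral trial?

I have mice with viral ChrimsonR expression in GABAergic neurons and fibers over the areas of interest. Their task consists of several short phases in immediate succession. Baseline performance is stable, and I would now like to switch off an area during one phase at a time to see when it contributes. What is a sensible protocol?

People usually copy 40 Hz from channelrhodopsin-2 work or derive pulse spacing from opsin and GABA-A kinetics, and either can give a rate about four times too high. Cortical circuits can recover far more slowly than their components. Extra pulses can extend inhibition into the next phase, making you assign its function to the illuminated one. A closing ramp addresses rebound, but don't count on it to solve this.

Aim for the lowest rate that does the job.

1. Set 635 nm light to 2 mW at the patch cable tip, with 2 ms pulses. Begin at 10 Hz for motor cortex, or 20 Hz for the superior colliculus, where slower trains can leave residual firing.

2. Record from awake animals that have expressed the virus as long as your task animals. Position the optrode fiber 200–300 µm above the electrode tip.

3. Try 5, 10, 20 and 40 Hz, with roughly 20 sweeps apiece. Include 4 s of baseline, a train lasting one phase and several seconds of recovery.

4. Score suppressed units as 1 − (firing rate during the train / firing rate at baseline). Inspect interpulse spiking, rebound and recovery time too.

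5. Select the slowest train giving near-total suppression, and insist that recovery occupy little of the next phase. Reduce the rate for persistent inhibition and increase it for breakthrough spikes. Adjust power and width if neither helps.

6. Repeat for every area. If two share a laser, use the lower rate, describe the other area as partly silenced, and match settings in single-area comparisons.

7. Mix in trials with light in the intertrial interval. Choices should be unaffected, though this alone doesn't rule out spillover.

The starting numbers have a narrow evidence base and may fail with weak expression, other opsins or transcranial light. They don't apply to direct inhibitory opsins. Below cortex, GABAergic projection neurons may also inhibit distant targets.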